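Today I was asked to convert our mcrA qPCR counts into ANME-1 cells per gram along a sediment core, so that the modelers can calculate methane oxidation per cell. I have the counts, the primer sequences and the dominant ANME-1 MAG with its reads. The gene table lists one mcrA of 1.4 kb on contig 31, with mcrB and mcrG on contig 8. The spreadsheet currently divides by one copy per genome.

Everything rests on that divisor, and I can't take it from a gene table. Full-length mcrA is about 1.7 kb. Mine could be the truncated second copy some ANME-1 carry, with the operon copy left uncalled at a contig edge. If our primers amplify both, I would double the cell estimate and halve the rate per cell.

First I'll take contig 8 from mcrG to its end and search six translated frames against full-length ANME-1 McrA, aligning nucleotides if the remnant is tiny. Next I'll see whether the short gene sits inside contig 31 between XerC/XerD-type integrases. If it and a remnant cover the same reference positions with different neighbors, I probably have two loci. I'll check that against junction reads, the graph, coverage and taxonomy.

Then I can count primer targets. The short copy might lack a binding site, and I may need PCR to recover the operon copy's sequence. Since this arrangement is known only from MAGs, I won't assume two. If the tail is too short to search, the modelers get both estimates, marked unresolved.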